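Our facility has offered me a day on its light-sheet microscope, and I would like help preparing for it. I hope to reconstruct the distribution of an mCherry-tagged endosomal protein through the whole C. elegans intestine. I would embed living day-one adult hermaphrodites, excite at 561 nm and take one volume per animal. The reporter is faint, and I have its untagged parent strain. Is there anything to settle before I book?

Test a brief fixation in 95°C water before you book. In day-one adult C. elegans hermaphrodites, it removes most visible gut autofluorescence at 561 nm. A light sheet still excites the gut granules within each plane, so a live reconstruction would mix them with your endosomes.

Prepare four groups of about five worms: tagged and untagged, each live and fixed. Heat in a 1.7 ml tube, omitting levamisole because it can distort nuclei during fixation. Timing is not standardized, so try about 1 ml of preheated water for several intervals from a few seconds to a minute, then cool promptly.

Image everything on one day with the same acquisition and display settings. Untagged worms reveal the background. In tagged worms, inspect pattern and brightness away from granules, since heat preserves some fusions and scrambles others. It also rounds the ribbon-shaped lumen into a tube, so take lumen geometry from live animals.

If the pattern is lost, stay live and try spectral separation. If it holds and background drops, bring fixed worms to your session.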